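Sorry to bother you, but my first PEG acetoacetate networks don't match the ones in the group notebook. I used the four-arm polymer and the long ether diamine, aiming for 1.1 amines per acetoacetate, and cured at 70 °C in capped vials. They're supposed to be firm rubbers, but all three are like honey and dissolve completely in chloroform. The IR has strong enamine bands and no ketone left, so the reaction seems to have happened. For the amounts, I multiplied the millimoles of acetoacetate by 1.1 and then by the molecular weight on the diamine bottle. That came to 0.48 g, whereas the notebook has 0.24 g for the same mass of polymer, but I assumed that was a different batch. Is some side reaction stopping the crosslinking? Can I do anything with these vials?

You almost certainly have twice the diamine you intended, so there's no need to suspect a side reaction. Each molecule carries two amines, which means the mass is millimoles of acetoacetate times 1.1 times the molecular weight, divided by two. That gives the notebook's 0.24 g, and it's a very common slip.

At 2.2 amines per acetoacetate, every ketone reacts, just as your IR shows. However, much of the diamine attaches at only one end and caps the arms, leaving a soluble, branched syrup.

The vials can probably be rescued, because the spare amines are still reactive. Add the same mass of four-arm polymer as you originally used to each, which restores the ratio to 1.1. Scale that down if you've removed much for testing, and try one vial first. Warm until everything is just fluid, mix quickly and thoroughly, and repeat the notebook cure. If it's still soft, give it a night at 70 °C under vacuum to remove the reaction water. A piece that swells in chloroform without dissolving tells you it has worked.

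I'd also make one fresh batch with 0.24 g as your proper comparison with the notebook. For future calculations, use the bottle's measured primary amine content if it's available, since polyether molecular weights are nominal. Avoid the amine hydrogen equivalent weight quoted for epoxies, which would give you half of what you need.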